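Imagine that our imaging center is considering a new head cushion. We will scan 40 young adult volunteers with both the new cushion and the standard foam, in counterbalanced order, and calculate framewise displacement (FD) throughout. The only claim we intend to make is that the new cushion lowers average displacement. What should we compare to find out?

Some of you will want to reach for principal components here, so recall what they are for. When we compare connectivity between groups of young adults, we are tempted to let mean FD stand for everything about head motion. It can't, because magnitude holds only about half the variance across FD features. Spikiness, frequency content and autocorrelation can differ while the means agree, and so we check them before dismissing motion as a confound.

Now read our claim again. It is about average displacement. Mean FD is the very quantity we want to know, and we are making no inference about connectivity. The cushion might also change the rhythm of movement, but a lower average would be a lower average regardless. Indeed, adjusting for components that contain magnitude would remove the effect we came to measure.

So compute each volunteer's mean FD under each cushion, using the same sequence and processing. Subtract the standard value from the new one, run a paired test, and report the average difference in millimeters with its confidence interval.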